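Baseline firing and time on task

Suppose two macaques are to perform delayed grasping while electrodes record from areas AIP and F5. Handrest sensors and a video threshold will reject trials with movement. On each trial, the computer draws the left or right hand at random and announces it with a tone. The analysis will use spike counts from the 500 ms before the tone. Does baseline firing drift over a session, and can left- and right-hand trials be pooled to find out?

These counts arise while the monkey waits for an instruction it cannot predict. After a cue, matters can differ: movements small enough to pass a stillness threshold can reveal the instructed hand, an effect known from just one macaque. Before calling post-cue hand tuning preparatory, one therefore tries to decode the instruction from each animal's continuous motion. Here, however, counting ends before the randomly chosen tone, so neither motion nor firing can reflect it. Pool left- and right-hand trials, keep the usual rejection criteria, and regress baseline rate on session time.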